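What could be wrong with reading an experiment the next morning?

For microbiologists counting Anaplasma, the trouble is that the bacterial pockets they score inside cells have already begun to discharge. The tally falls short unless an inhibitor is added once the pockets are visible but before they empty.

For researchers tracking small clots in rat brains, morning may bring nothing to count. The clots do arrive and plug vessels, but are removed by a route still unknown. The two measurements share a target that outlasts neither wait.

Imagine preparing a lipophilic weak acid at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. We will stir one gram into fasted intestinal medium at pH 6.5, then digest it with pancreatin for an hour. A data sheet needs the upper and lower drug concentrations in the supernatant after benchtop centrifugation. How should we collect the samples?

Here too we need a particular state of a system in motion, and a state that is later undone leaves little trace at the finish. Enzyme starts the clock, as infection and injection do. Drug rejoining the supernatant removes the evidence, so an endpoint could put too reassuring a lower limit on the sheet.

The analogy cannot supply the times, but formulation chemistry can. This kind of mixture can peak during dispersion, since its fine droplets do not spin down. Early in digestion, drug moves into dense oil and precipitate, probably because digestion products briefly overwhelm the medium, and later partly returns.

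Draw the upper sample just before adding enzyme and the lower about 5 minutes afterwards. As in the bacterial count, an inhibitor limits further change, so stop the lipase in the withdrawn sample immediately. Spin both at 9,800 g and 37 °C for 15 minutes, and assay the supernatant without touching the oil above the pellet.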